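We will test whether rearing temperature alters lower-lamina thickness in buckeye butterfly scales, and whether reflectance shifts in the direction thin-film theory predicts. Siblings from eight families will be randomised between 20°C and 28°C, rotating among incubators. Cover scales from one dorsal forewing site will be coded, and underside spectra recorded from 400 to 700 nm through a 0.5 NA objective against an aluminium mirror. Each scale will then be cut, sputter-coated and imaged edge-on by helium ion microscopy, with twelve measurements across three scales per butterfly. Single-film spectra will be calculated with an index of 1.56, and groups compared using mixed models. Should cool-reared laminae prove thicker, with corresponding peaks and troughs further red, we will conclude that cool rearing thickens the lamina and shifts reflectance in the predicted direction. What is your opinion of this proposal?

A simple thin-film calculation assumes a smooth, uniform sheet lit nearly head-on, so we should see how closely a buckeye scale fits. The whole scale has ridges, cross-ribs and pigment, but its lower lamina is close to a single sheet of chitin. Recording from the underside puts that sheet first in the light path. Pigment and scattering from above may change brightness and contrast, but are less likely to move corresponding peaks and troughs together, and an index of 1.56 is reasonable.

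The objective deserves a quick calculation. A numerical aperture of 0.5 admits rays up to 30 degrees, which refract to roughly 19 degrees inside the lamina. That shifts features blueward by roughly five percent at the edge of the cone and about half that on average. This would matter for an exact fit, but it affects both groups alike and cannot reverse their order. The aluminium reference is likewise shared and spectrally smooth.

Sputter coating could inflate the apparent thickness of such a thin layer, and an oblique view could distort it. However, the spectra are taken before coating, a common coat adds approximately the same offset to both groups, and coded scales give little opportunity for viewing errors to track temperature. Measuring the same scales optically and structurally also gives us two methods with different weaknesses.

Could temperature change pigmentation and mimic a thickness effect? Buckeyes do change colour with rearing conditions, so spectra alone would be ambiguous. Here we measure thickness directly and claim only agreement in direction, without saying that thickness explains the entire shift or the wing's appearance. Split families, incubator rotation and a fixed sampling site cover the main remaining alternatives.

I would go ahead as planned. I am fairly confident that the remaining risks affect absolute values more than the direction of the comparison, and that the stated result would support your conclusion for cover scales at this site.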